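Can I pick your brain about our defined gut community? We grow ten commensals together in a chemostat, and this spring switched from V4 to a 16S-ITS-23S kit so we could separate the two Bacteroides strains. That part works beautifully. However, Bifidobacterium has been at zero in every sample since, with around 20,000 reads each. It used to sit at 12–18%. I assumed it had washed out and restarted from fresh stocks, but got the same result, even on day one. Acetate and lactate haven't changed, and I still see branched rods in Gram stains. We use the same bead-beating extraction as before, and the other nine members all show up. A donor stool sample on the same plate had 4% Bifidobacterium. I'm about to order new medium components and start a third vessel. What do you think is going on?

I think your Bifidobacterium is still there and the new assay is missing it, so hold off on the medium and third vessel. Branched rods, unchanged metabolites and a zero on day one all argue against washout. Operon profiling can return zero for a member this abundant, even at 20,000 reads. Not every kit or strain is affected, so confirm it by running V4 or qPCR on a few of the same extracts.

The likeliest cause is a primer mismatch in your strain. Common 27F-type primers match bifidobacteria poorly, and the 23S primer could also be responsible. The stool result only shows that the kit detects Bifidobacterium in that sample. Next comes the analysis, where a length filter or missing reference could discard or mislabel your reads. Less likely, the strain has an unusual operon arrangement that prevents amplification.

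To find the cause, map the raw, unfiltered reads to your ten genomes. If Bifidobacterium appears, fix the filter or database. If not, compare both primer sites with its genome, especially at their 3′ ends, and check the distance between them. Then amplify pure-strain DNA with both the kit and your V4 primers. A V4 band with a weak or absent operon band confirms an amplification problem.

For a mismatch, ask the supplier about adding a matched primer, and validate it on a known mix of all ten members. Otherwise, keep the kit for Bacteroides and track Bifidobacterium by qPCR or V4. Your stored DNA should let you recover this spring's series, which is worthwhile because the other nine percentages are currently inflated.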